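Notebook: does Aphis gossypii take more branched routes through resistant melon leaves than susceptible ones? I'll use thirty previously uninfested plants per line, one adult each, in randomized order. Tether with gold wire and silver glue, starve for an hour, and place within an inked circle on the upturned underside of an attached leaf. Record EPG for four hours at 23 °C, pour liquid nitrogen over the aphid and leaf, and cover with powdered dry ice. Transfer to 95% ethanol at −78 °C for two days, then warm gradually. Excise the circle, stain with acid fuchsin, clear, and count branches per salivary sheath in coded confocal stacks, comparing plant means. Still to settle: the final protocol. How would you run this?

Following the leaf through each step, I first ask whether the sheaths will survive. They are gelled, protein-rich saliva, so ethanol should preserve them and acid fuchsin should stain them. Freezing stops the aphid before it can withdraw, and 95% ethanol stays liquid at −78 °C, allowing gradual replacement of the ice. The leaf may crack, but that should spoil few tracks at this scale. Previously uninfested plants exclude older sheaths, and confocal stacks should separate true branches from overlapping tracks.

The circle is less secure. Ink works as a landmark on dry, living leaves, but many marker inks dissolve in ethanol. This one must survive two days of immersion and then warming before it guides excision. By then the leaf may be pale, shrunken and fragmented, and the aphid may have floated away. Losing the mark would mean searching for a few microscopic sheaths without knowing where to cut. The ink is unspecified, so I cannot assume it will hold.

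I also wonder about behaviour. Tethering and starvation can soften differences between hosts, but both lines receive the same treatment. Aphids on resistant melon may abandon probes early, leaving short sheaths with little opportunity to branch. A low count would therefore not necessarily mean easy access to phloem. Still, branches per sheath answers the stated question, and the EPG already supplies probe durations and phloem contacts for interpreting it. Its probe counts should also expose a large shortfall in recovered sheaths if restless aphids stray outside the circle.

I would run the protocol with one precaution: take a marked spare melon leaf through freezing, ethanol and warming, and use only an ink that remains legible, trying a carbon pigment ink first. I am fairly confident that an ordinary marker risks losing the sampling site, and reasonably confident that the remaining steps will work as written.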